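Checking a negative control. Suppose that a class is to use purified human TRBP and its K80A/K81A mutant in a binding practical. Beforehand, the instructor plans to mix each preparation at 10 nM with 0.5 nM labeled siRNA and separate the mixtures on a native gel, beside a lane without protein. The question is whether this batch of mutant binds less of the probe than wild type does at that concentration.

Measure the free probe. Subtract the background from each free-RNA band, then calculate

fraction bound = 1 − (free signal with protein / free signal without protein).

Use equal amounts of probe in every lane, keep the exposure within the detector's linear range, and run replicate mixtures.

Other questions about this mutant take more work. Although it binds siRNA more weakly than wild type, at high protein concentrations it forms a larger, slower complex that grows as protein is added. Anyone wishing to call that band 1:1, or to translate a change in Kd into the binding energy of the disabled domain, must first size the complexes by gel filtration at several concentrations.

The instructor, however, asks only how much probe is bound at 10 nM protein. An RNA molecule leaves the free band whether its complex contains one protein or several, so sizing could not change the answer. Run the gel as planned, and accept the batch as a weaker-binding control if it consistently leaves more probe free.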